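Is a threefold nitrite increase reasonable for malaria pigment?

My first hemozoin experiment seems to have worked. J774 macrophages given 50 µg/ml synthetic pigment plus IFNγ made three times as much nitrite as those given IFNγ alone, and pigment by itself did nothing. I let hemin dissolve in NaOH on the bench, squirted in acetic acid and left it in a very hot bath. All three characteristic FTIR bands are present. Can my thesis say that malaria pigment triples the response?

So far, you can say that only of this batch. Your procedure favors aggregates of roughly 0.1 µm crystallites, whereas parasite crystals measure 0.5–1 µm. FTIR passes both. Weight for weight, expect about a tripling from nanocrystals and a doubling from parasite-sized synthetic crystals, though these figures rest on one mouse line.

To control size, gently stir 500 mg hemin into 100 ml degassed 0.1 M NaOH for 30 minutes. Continue stirring while adding propionic acid dropwise over 20 minutes to about pH 4. Leave it still at 70°C for 18 hours. Give it three three-hour washes in 0.1 M sodium bicarbonate, alternating with water, then three alternating methanol and water washes. Vacuum-dry over phosphorus pentoxide.

Accept only batches with uniform 0.8–1.0 µm crystals by SEM and Cu Kα (031) and (131) peaks about 0.3° wide. Repeat your assay with both preparations.

Also include natural pigment at equal heme. With its bound lipids, it can be more active than acid-precipitated hemozoin. The evidence is limited and crystal size was unmeasured, so only your own comparison can establish whether threefold is an overestimate.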